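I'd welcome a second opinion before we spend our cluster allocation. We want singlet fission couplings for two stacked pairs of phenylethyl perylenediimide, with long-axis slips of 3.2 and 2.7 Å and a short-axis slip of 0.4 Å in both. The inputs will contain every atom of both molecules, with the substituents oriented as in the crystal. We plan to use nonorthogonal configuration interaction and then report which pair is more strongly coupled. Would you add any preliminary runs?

Go straight to the production calculations. The preliminary runs I would sometimes ask for are meant for models with shortened side chains. At your 3.2 Å geometry, swapping phenylethyl for hydrogen or methyl leaves only about 60% of the computed coupling, with almost no sign of it in the excitation energies. The choice between hydrogen and ethyl caps even reverses which of your two packings couples more strongly. Your inputs contain the entire molecules, so there is no shortening error to measure, and whatever the chains contribute is already included.

Prepare the monomers in the same way for both pairs. A workable setup uses CASSCF(8,8), meaning eight active electrons in eight orbitals, for the ground, excited singlet, triplet, cation and anion states of each monomer. Build the dimer states from these, mixing charge-transfer configurations into both the singlet and the triplet pair. Then evaluate the coupling between those two states at each geometry, with the same settings throughout, and report the two values and their order.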